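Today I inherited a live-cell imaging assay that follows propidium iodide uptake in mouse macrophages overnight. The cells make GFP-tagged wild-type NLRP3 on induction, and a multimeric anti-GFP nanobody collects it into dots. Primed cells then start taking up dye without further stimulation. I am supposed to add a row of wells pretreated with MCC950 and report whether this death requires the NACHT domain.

That row alone could mislead me. Scaffolded, self-activating NLRP3 can escape MCC950 despite normal sequence and pretreatment, probably because clustering loosens closed NACHT. Unchanged death would therefore not establish a bypass. I'll add oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM, normalize to vehicle, and trust only doses that spare trimerized pyrin domain cells. R258W will verify the MCC950. If those alternatives protect and a Walker A mutation stops the death, NACHT is required. I'm extrapolating from sparse cytokine evidence on direct fusions, so I'll measure IL-1β too.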